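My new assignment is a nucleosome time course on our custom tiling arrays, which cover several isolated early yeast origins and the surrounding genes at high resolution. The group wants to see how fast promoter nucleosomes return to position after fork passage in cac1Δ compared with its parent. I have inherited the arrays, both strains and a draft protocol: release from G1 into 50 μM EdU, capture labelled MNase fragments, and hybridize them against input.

Replicated DNA has one old strand and one new one, so cells moved from heavy to light nutrients make duplexes that I can isolate by density, with no change in chemistry. I need that here. The drafted EdU dose can provoke checkpoint activation and severely obstruct S phase in cac1Δ while sparing its parent. That happens in the living cells, so arrays inherit the problem just as sequencing would, however late I harvest.

I'll take both strains through these steps.

1. Grow at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until uniformly heavy. The deuterium helps resolve such short fragments.
2. Arrest with alpha factor for 90 minutes in heavy medium. Filter, wash, and hold for 60 minutes in light rich medium with alpha factor.
3. Wash and release into light medium at 23°C, omitting EdU.
4. Fix at roughly five-minute intervals from 33 to 60 minutes, plus 80, adjusting to our strains.
5. Digest with MNase, purify, and load into CsCl at 1.4 g per gram of Tris-EDTA.
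6. Spin in a vertical rotor at 65,000 rpm for 50 hours, 50,000 for 18 and 28,000 for 3.5.
7. Collect about 20 fractions, dialyse the heavy-light and heavy-heavy pools, and hybridize both from each digest.

Early heavy-light signal should centre on origins and widen similarly in both strains. For approximate DNA age, I'll divide the one-sided distance holding half that signal by 1.6 kb/min, provided the tiles span the whole peak. Then I'll compare promoter-aligned nucleosomes between pools. Arrays don't report fragment length, so I'll size dinucleosomes separately to confirm spacing changes.

I expect about a third of EdU's enrichment and nothing younger than about five minutes. Evidence for the sensitivity is qualitative and limited to this mutant, and lower doses are unvalidated. Before trying one, I'd compare S-phase progression and Rad53 phosphorylation with and without label.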